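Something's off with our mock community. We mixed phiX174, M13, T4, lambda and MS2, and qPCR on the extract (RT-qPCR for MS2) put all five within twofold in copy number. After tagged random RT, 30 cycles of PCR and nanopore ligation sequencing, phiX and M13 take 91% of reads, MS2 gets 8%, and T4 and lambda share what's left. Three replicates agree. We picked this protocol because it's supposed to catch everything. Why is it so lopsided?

Your protocol is most likely selecting for single-stranded templates. Reverse transcriptase copies ssDNA as well as RNA, so phiX, M13 and MS2 get tagged, while T4 and lambda stay double-stranded at the usual 65 °C priming step. Fragments need tags at both ends to amplify, and leftover RT primer can supply the second during PCR, so ssDNA can dominate even without a second-strand step. This explanation is unproven and may not hold for every protocol, so check it by qPCR as below.

T4 and lambda need two rounds of tagging. After RT, heat to 95 °C for 2 to 3 minutes with tagged primer present, chill on ice, add about 5 U of Klenow exo-minus and extend at 37 °C for 30 to 60 minutes. Then repeat with fresh enzyme. Cut the PCR to the fewest cycles that give enough product, trying 15 to 20 first.

MS2 probably trails because it is highly structured, so try a thermostable RT at 50 to 55 °C after 10 minutes at room temperature.

Before sequencing again, compare old and new products with your five qPCR assays. If lambda and T4 both recover, that confirms the cause. If only lambda does, suspect T4's glucosylated bases hindering copying. Also check that your pipeline isn't discarding lambda as nanopore control DNA.

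Expect some skew to remain. If proportions matter, split the extract into a DNase-treated RNA prep and a DNA library made with a kit that accepts both single and double strands.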